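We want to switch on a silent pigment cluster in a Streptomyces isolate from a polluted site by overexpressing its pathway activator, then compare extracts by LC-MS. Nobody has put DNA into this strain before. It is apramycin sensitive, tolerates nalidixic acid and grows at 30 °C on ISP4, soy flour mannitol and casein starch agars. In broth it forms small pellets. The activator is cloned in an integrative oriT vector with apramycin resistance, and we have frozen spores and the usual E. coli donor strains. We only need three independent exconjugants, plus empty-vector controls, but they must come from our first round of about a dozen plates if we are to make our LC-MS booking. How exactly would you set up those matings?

With an untried strain and twelve plates, we need to avoid every plate failing for the same reason. Three exconjugants require only modest efficiency. Pellets are no obstacle because we have spores, and both selection drugs suit this isolate.

The donor also methylates the DNA it delivers, inviting restriction, so nonmethylating ET12567 carrying pUZ8002 is sensible. Its culture antibiotics could kill spores, but washing removes them. The activator might prove toxic, though nothing yet suggests that.

Heat shock encourages germination but can kill an unfamiliar isolate. Mixing heated and unheated spores covers that without spending plates.

The agar does more than grow the recipient. It determines how fast the donor multiplies, and supplies salts that affect contact and transfer. ISP4 brings calcium and little food for E. coli, whereas soy flour and casein feed both partners differently. Growth on all three therefore says little about mating, and I would spend the plates on that uncertainty.

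Pour four plates of each agar with 10 mM magnesium chloride, three for the activator and one for empty vector. Grow donors to an optical density near 0.5 and wash twice. Heat half the spores at 50 °C for ten minutes, cool them and recombine with the rest. Spread about a hundred million spores with a similar number of donor cells per plate, using tenfold fewer spores on one activator plate per agar to limit background. After sixteen hours at 30 °C, overlay to final concentrations of 50 micrograms per millilitre apramycin and 25 of nalidixic acid, then incubate for up to a week. My two checks would be restreaking colonies from separate plates on both drugs, and confirming integration by PCR once they are free of donor. I think this is more likely than not to deliver your three and their controls, though a strong restriction barrier could still defeat the whole round.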